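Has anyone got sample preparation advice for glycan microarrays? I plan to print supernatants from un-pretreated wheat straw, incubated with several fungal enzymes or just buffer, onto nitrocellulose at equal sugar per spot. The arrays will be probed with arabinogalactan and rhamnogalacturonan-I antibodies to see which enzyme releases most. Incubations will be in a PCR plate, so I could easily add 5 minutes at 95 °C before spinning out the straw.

The natural move is to heat the whole plate, since every well then gets the same treatment. That could distort the baseline you are ranking against. With un-pretreated switchgrass or corn stover in enzyme-free buffer, those five minutes leave the liquid with much weaker ELISA signals for both glycans at equal sugar. Extending that to wheat digests on an array is an inference, but the heating comes before detection, so I would not expect printing to protect you.

Make two identical pilot plates, including buffer wells. Heat one, put the other on ice for 5 minutes, spin both cold and freeze the supernatants. Print them side by side and probe with one antibody for each glycan.

Add a further set of spots made from clarified buffer control, mixed with each enzyme just before printing. Chilled enzymes are still functional and could conceivably keep digesting as the spots dry, so these spots need to match the plain control.

If the two plates agree, use the thermocycler. If the heated spots are fainter, screen cold, controls included, with the enzymes that pass the mixing test.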